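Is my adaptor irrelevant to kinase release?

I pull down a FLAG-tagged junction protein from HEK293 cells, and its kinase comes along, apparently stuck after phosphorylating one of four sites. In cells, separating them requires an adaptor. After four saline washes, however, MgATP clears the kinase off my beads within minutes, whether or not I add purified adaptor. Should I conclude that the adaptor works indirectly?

Best answer: Not yet. Your washes may have removed the ADP left by catalysis. If the adaptor speeds ADP departure, an empty pocket lets ATP skip the very step you want to test.

Preincubate half your beads with 10 µM ADP and 10 mM MgCl₂, omitting ADP from the rest. Without washing again, give each half buffer, 100 µM ATP, adaptor, or both, and follow release over time. If loading suppresses ATP-only release and the adaptor restores it, the adaptor promotes disassembly. Proving faster exchange requires measuring ADP dissociation directly.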